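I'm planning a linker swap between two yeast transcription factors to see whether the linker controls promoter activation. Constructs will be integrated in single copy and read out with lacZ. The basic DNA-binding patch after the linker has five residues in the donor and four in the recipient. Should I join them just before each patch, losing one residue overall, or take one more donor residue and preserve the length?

Your junction touches a second functional element, and an edit that affects two things makes the intended one look overly important. In flies, a mutation attributed to one protein can also deplete another made from the same RNA, possibly by disturbing their shared message.

Your length-preserving option enlarges the patch while replacing the linker, so you could blame the linker for both effects. One extra arginine apparently inactivates an otherwise partly working Oct4 chimera, though that is only grounds for suspicion in yeast.

Take the first option. Align the patches at both ends, put a gap inside the shorter, and keep exactly the recipient's four residues. If activity drops, compare both junctions with wild type at matched expression, and credit the linker only with their common defect.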